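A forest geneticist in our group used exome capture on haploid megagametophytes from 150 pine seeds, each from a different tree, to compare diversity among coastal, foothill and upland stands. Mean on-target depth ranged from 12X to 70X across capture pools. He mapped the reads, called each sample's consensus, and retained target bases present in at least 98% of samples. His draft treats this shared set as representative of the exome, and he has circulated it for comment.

The shared set is unlikely to be representative. Capture data face the same mapping losses as whole genomes, and fragments that mismatch the baits may also be recovered less efficiently. Variable targets are therefore the likeliest to miss the 98% requirement. What survives is enriched for conserved, reference-like sequence, so agreement among pools would offer little reassurance.

I recommend returning to all targets, with poor calls masked sample by sample. He should plot distance to the reference against on-target depth, checking within stands, and retain seeds from the level part of the curve. Each pair then contributes its differences divided by every target base called in both, whether variable or not. Averaging these values within stands gives diversity.

A stand left without two deep samples can still be reported as a ratio to equally shallow samples from one well-represented stand, on the same targets.

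How much the original filter costs in capture data is uncertain. He can check by raising the required fraction stepwise and watching whether per-site diversity falls. Extra depth will not remove all bait bias, so his conclusions should stay comparative.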